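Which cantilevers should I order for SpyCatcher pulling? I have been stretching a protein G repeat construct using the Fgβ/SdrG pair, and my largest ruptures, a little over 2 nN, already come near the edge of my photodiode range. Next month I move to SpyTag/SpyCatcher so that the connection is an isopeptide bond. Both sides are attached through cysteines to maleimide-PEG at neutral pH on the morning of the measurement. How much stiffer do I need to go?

Check first whether the maleimide adduct at each end will have been hydrolyzed or stretched before the pull that counts. In your new protocol neither will, so keep your cantilevers and expect the top forces to go down.

The isopeptide bond cannot make the tether stronger than its anchors. Fresh adducts have a closed succinimide ring and break comparatively easily. Pulling encourages water to open the ring, which makes the linkage tougher. Because SdrG lets go, your anchors have been surviving for repeated loading, and your biggest ruptures probably owe their size to that. SpyCatcher takes each tether straight to failure on its first loading.

Run one trial session to see how much you lose, since the evidence is slim and offers no standard figure. Keep single tethers showing the protein G sawtooth, and compare medians and 90th percentiles at matching loading rates (retraction speed times the final slope of force against piezo displacement).

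If force is your priority, stay with SdrG. If you need covalent pickup, try mildly alkaline buffer on both tip and sample after coupling, then verify that forces rise and your protein still folds.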